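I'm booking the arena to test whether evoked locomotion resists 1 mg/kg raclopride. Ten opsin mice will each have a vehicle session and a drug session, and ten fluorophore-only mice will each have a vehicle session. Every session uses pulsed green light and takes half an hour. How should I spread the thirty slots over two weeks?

Your timetable lets an unstressed control speak for a drugged animal, and gentle conditions can hide real effects. Some grey mould mutants look almost normal on detached tomato leaves but falter on other hosts, possibly because those resist harder. Your vehicle session could likewise conceal a reaction to light, which you would then count as drug resistance.

Book forty slots. Although the evidence is narrow, raclopride can make opsin-free mice move more during laser pulses that they otherwise disregard. Give half of each group drug in the first week and half vehicle, then swap after washout, keeping the light identical. Claim resistance only if light-on minus baseline distance per minute is reliably greater in drugged opsin mice than in drugged controls.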